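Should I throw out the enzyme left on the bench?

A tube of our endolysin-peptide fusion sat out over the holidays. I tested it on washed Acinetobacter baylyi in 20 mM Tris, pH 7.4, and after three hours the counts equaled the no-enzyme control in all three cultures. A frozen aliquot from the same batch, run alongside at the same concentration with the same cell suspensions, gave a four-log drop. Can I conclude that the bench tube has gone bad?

Best answer: Yes, discard it and use the frozen stock. A negative in Tris deserves suspicion when you do not know whether that fusion can kill in it, because another buffer, a higher pH or a longer exposure may uncover activity. Your frozen aliquot settles that question. The same protein killed the same cells under identical conditions, so the assay permits killing and there is no reason to explore other buffers. Record log10(control CFU/treated CFU) for both tubes, and note that the bench sample lost detectable activity in your standard assay.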